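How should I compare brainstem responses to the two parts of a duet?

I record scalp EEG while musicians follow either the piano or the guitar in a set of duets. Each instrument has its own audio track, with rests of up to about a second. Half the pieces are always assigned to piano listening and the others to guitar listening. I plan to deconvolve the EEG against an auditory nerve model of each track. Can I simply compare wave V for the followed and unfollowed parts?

Best answer: Make two changes first. Play every duet twice, swapping the target instrument and counterbalancing order. Different pieces can produce different response sizes, even on the same instrument.

Then deal with the rests. In speech, even half-second pauses evoke large cortical responses as the sound stops and restarts, and attention changes them. Deconvolution spreads this activity into a slow shift that starts before zero lag and runs under wave V. A short latency therefore does not prove that a difference comes from the brainstem.

The evidence is limited and comes from speech, so check your music directly. Average unmasked 1–20 Hz EEG around rests of different lengths to find which evoke responses. Locate those rests in each separate track, and zero the filtered EEG whenever either instrument has one, even while the other plays. Keep the timing intact and deconvolve that same EEG against both regressors. Record the fraction zeroed, because heavy masking can shrink responses.

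Plot long negative lags with and without masking, and compare the 4–9 ms maxima only once the baselines agree.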